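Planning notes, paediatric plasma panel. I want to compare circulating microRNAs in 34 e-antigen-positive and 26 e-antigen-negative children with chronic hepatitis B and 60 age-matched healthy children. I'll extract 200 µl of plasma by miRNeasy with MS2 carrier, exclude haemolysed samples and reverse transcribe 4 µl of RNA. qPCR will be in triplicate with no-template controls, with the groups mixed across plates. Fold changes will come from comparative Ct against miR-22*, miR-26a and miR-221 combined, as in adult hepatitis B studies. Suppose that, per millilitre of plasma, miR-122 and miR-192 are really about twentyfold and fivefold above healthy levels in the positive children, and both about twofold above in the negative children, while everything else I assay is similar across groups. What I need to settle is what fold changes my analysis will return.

Comparative Ct returns the target's change divided by the references' change, so references borrowed from adults would mislead if they shifted between these children. Here, though, all three are among the assayed microRNAs that are similar across groups, making that divisor about one. Fixed volumes and mixed plates keep technical variation from favouring any group. With near-doubling per cycle, ΔΔCt against healthy children should be about −4.3 and −2.3 in the positive group, and −1 for both targets in the negative group.

Within sampling error, I will recover the true changes: about twentyfold for miR-122 and fivefold for miR-192 in positive children, twofold for both in negative children, and no change elsewhere.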